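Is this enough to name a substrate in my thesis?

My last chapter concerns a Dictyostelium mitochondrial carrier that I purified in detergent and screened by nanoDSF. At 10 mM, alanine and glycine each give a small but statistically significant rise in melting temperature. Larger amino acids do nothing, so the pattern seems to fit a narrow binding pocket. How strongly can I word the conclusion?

First try both compounds on carriers that transport unrelated molecules, such as phosphate, oxoglutarate and ADP/ATP. Include yours, match conditions, use 10 and 50 mM, and compare each protein's change from its own buffer control. Only a response clearly beyond theirs suggests recognition.

Glycine and alanine can raise carrier melting temperatures nonspecifically by some 0.5–1°C at your concentration, so significance, shared chemistry and inactive larger amino acids do not establish a pocket. Without those controls, write: "These shifts are compatible with nonspecific stabilization, and no convincing substrate candidate was identified."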